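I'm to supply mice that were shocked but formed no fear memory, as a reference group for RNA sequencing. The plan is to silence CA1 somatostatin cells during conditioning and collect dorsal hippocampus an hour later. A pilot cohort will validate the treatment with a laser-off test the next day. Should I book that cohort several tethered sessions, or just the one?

These animals will learn with an altered circuit and be tested with a normal one. A condition present during learning can become necessary for recall, so removing it may hide a memory. Here, silencing disinhibits some principal cells, probably favouring their recruitment, and the chamber alone may not reactivate them. My "no memory" tissue could come from mice busy storing one.

Labs' results are mixed, so I need to check, and that means several sessions. Low laser-off freezing won't establish failed formation. At about 24 hours, I'll silence the cells again without shocks, in both the training chamber and a novel one, counterbalancing their order. Each run will be two minutes off, three on and two off, at training power, with the laser-off test afterwards. If freezing rises and falls with the light, but not in fluorophore-only mice or opsin mice shocked without light, I can't label this group memory-free.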